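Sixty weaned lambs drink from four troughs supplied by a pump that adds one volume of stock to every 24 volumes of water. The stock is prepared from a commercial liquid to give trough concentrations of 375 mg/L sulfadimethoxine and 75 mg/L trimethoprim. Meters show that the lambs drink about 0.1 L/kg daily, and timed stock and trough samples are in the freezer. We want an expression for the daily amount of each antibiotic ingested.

Follow one drug from tank to mouth. With nominal stock concentration S and pump fraction f, here 0.04, its target is fS. Only a fraction R arrives, so the trough holds C = RfS. A lamb drinking W litres per kilogram in an interval swallows CW, giving:

Daily dose (mg/kg) = Σ CW.

Writing T for trimethoprim and D for sulfadimethoxine, it follows that:

C(T) = [C(D) ÷ 5] × [R(T) ÷ R(D)].

Simply dividing by five therefore assumes equal recoveries. Line filling and pump error affect both drugs alike, but precipitation depends on the compound. The stock must carry nearly 1.9 g/L of poorly soluble trimethoprim, and R(T) can be around 0.05 while R(D) is near 1. A nominal 7.5 mg/kg would then be about 0.4 mg/kg. Fresh stock can look uniform while this happens, even with organic diluent.

No sulfadimethoxine result reveals R(T), and 0.05 is too thinly supported to borrow as a constant. Assay both drugs in the samples from all four troughs, and put each drug's own C into the sum.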